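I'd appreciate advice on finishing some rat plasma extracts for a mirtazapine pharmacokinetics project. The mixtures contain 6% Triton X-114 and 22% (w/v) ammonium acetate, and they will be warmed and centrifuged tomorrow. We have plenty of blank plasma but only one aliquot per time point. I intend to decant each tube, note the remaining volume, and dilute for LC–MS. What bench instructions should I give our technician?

Have the technician spin a blank first, because layering needs confirming in each matrix. Your salt concentration can produce three layers, with the thick, drug-rich surfactant in the centre. Decanting alone would keep the salty bottom layer too, exaggerating the volume and weakening every extract.

If three layers appear, use these instructions:

1. Pour away the top aqueous layer.
2. Guide a microsyringe to the base of the tube.
3. Pull out the bottom aqueous layer slowly, stopping before surfactant enters the needle.
4. Measure the surfactant that remains, and then dilute it.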